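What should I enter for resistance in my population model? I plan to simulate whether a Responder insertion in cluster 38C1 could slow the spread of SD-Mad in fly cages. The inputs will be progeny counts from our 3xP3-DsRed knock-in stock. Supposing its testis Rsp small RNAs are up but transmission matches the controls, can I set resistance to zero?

Zero would describe only the marked stock. At 38C1, that cassette hides the Rsp insert's ability to weaken SD-Mad, even with the small RNAs elevated, so your model would miss real resistance.

Cross to Cre to remove the marker (it needs flanking loxP sites), check by PCR that only the marker was lost, and recount progeny against background-matched controls. Don't cite Kipferl mutants as backing unless replicated sequencing shows more Rsp small RNAs in your genotype's testes. Fit the resistance parameter to the marker-free counts.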